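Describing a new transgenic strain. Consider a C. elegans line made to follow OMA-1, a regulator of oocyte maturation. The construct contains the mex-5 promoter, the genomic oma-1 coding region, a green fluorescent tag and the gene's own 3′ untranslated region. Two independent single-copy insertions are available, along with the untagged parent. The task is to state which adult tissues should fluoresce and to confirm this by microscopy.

It is tempting to take the promoter's germline pattern and narrow it by translational control. This can miss tissues, because native introns may contain enhancers. Even an oocyte protein can then appear in intestine, possibly through GATA-factor sites. Neither this mechanism nor its frequency is established.

Begin by listing all retained native sequence. Scan both intron strands for sites of tissue-defining factors, remembering that chance yields about 2Lp matches, where L is total intron length and p is the match probability per position. Predict oocytes, with intestine as a candidate if GATA-factor sites occur.

The deciding step is to image whole animals, including an exposure long enough for dim tissues. Gut granules autofluoresce, so subtract the mean intestinal intensity of age-matched parental worms imaged identically. Accept the remainder as probably real if it exceeds control variation, is specific to the tag's channel and occurs in both insertions.

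Such a result describes only the transgene. Whether native OMA-1 occurs in the intestine must be settled by examining the endogenous product.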